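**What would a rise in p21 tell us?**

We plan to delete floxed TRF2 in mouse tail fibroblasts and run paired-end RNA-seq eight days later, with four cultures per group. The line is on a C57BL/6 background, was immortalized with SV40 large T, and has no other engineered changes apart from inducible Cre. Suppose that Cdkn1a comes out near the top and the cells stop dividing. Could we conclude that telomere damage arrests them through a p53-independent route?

**Best answer**

That inference uses an obstructed pathway as though it were a missing one. Obstruction often lets some activity through, and whatever that activity does is then credited to something else.

Protein processing offers an example. Mutating the usual cutting site of the secreted protein GDF15 should leave only precursor, yet one cell line still releases mature-sized protein, possibly by cutting nearby. Its effects could easily be assigned to the precursor.

Your obstruction is large T, which binds p53 but leaves the gene in place. Days of signalling from many exposed chromosome ends probably activate enough p53 to transcribe its targets. You could end up announcing an alternative route while watching the familiar one.

Large T fibroblasts should not be treated as p53-null. After sustained TRF2 loss they can induce p53 targets and stop proliferating, so your supposed result is the one to predict. Test the ranked genes for Hallmark p53 enrichment, and confirm Cdkn1a, Mdm2 and Gdf15 by qPCR against undeleted controls. Cdkn1a alone is ambiguous, whereas a coordinated rise points to p53 without proving dependence. To claim independence, show that the response survives in a verified Trp53 knockout of the same line.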